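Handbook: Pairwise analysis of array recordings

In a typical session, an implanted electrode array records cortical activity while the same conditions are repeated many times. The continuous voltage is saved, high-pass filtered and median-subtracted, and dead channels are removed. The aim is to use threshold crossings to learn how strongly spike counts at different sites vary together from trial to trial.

1. Whiten across channels before thresholding, using spike-free covariance. Shared background survives median subtraction and can inflate correlations through simultaneous, normal-looking crossings.
2. To locate spikes, decompose the covariance of voltages X as EΛEᵀ, form W = E(Λ + εI)^(−1/2)Eᵀ with a small stabilizing ε, and mark events beyond 3σ in WX.
3. Recompute W from X without those events, so it reflects background. Transform all of X and threshold near −6σ.
4. Because evidence is sparse, verify that ±0.5 ms coincidences approach chance (partner's rate × 1 ms) while firing rates hold.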